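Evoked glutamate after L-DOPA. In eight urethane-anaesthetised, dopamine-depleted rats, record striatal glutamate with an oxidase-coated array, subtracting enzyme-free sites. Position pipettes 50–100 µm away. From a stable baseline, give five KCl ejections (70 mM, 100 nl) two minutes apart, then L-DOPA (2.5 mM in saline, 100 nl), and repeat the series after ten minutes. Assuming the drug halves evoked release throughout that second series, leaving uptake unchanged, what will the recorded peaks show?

The second series differs from the first in following an extra ejection, earlier stimulation and exposure to an oxidisable drug.

A 100 nl bolus has a radius of roughly 300 µm, so it does bathe the recording sites. However, every KCl ejection causes the same displacement in both series, so that error largely cancels. The extra saline would have to leave a lasting disturbance, whereas small solutes re-equilibrate over this distance within a few minutes. Ten minutes should also allow transmitter stores to recover. A saline-only series would document this, but a loss approaching half is unlikely.

L-DOPA can oxidise directly at the electrode, and subtraction may be imperfect because coated and enzyme-free sites are not identical. Even a small mismatch could matter during a 2.5 mM ejection. Ten minutes later, however, diffusion and uptake will have removed most of it, and the remainder should mainly give a slowly changing offset, which drops out when each peak is measured from its preceding baseline.

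With uptake unchanged and the sensor in its linear range, the subtracted peaks should be about half the height of the corresponding first-series peaks, with similar decay rate constants. Any transient during the L-DOPA ejection itself should not be read as glutamate.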